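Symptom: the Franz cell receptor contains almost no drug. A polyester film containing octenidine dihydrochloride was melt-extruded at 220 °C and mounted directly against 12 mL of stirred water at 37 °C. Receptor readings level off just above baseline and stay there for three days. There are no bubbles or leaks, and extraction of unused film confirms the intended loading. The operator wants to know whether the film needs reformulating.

Refill with a receptor fluid shown to dissolve the drug after heating. Start with 20 g Tween 20 in 980 g water. Hold some octenidine at the extrusion temperature for the residence time, then determine its solubility in this fluid at 37 °C. A 12 mL receptor must satisfy 12 mL ≥ 3 × drug load / solubility. If it does not, use less film or a larger cell.

Water suits the purchased salt, but extrusion can leave it poorly soluble without destroying its activity. The plateau may therefore reflect a saturated receptor.

Repeat with fresh film, running water and simulated wound fluid in neighbouring cells. Read at 280 nm using standards in each fluid and drug-free film blanks, then extract the spent films. A large rise with Tween implicates the receptor fluid. If release stays low and the drug is recovered from the film, the polymer is retaining it, and reformulation is reasonable.

Support for this fix is thin, and Tween may also help by wetting the polymer. Expect it to overestimate delivery to tissue.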